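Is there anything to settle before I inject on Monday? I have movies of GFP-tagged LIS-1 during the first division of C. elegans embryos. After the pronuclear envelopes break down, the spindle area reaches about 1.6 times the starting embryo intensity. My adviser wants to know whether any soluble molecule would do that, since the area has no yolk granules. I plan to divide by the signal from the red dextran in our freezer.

Inject nonreactive rhodamine-labeled polyethylene glycol (PEG) instead. Dextran itself builds up in that area after breakdown, and switching sizes is unlikely to help, whereas PEG simply fills it. A reference enriched 1.5-fold would shrink your 1.6 to about 1.07.

Evidence for this difference is limited, so first confirm that your PEG stays outside intact pronuclei and then settles near cytoplasmic brightness. Normalize each channel's spindle intensity to its mean embryo intensity before pronuclear growth. After PEG plateaus, divide LIS-1 by PEG. A value above one indicates enrichment beyond passive filling.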